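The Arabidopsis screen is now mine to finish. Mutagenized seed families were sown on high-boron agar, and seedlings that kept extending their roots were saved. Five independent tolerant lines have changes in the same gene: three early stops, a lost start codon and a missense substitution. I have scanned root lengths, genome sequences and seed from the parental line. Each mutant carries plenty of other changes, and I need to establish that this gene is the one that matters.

I should recreate the actual base changes in the unmutagenized parent, at the native locus, and let those plants decide. I'll start with the missense change and one early stop, adding the start loss if editing allows.

Cutting out the whole gene would be easier, and four apparent nulls make it tempting. But an annotation doesn't tell me whether some residual or altered product remains. Plants with no gene at all could have shorter roots on boron even though my alleles lengthen them, and I would misread that as a wrong candidate. I have no estimate of how likely this is in plants, so a deletion belongs beside the precise edits as a comparison.

I'll grow homozygous edited lines, original mutants, parent and deletion together, measuring roots on the screen's exact agar and on normal agar. Similar expression of a boron transporter reporter wouldn't show that they tolerate boron alike.

An edit that reproduces its mutant's root growth is sufficient. I'll call it deletion-like only if those two also match on high boron. Backcross progeny will let me check linkage and pursue any tolerance left unexplained.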